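A hasty reader of recordings from week-old cerebellar neuron cultures might decide that knocking down the protein DPP6 does little to their resting conductance. The effect is much clearer at 14–18 days, probably because the neurons have matured. Controls of the same age don't rescue an early recording.

Similarly, urinary tract tissue carrying BK virus can seem not to induce its APOBEC3 defence enzymes at two weeks, yet stain clearly at three, possibly because interferon signalling comes late. In each case, a convenient date turns an unfinished response into an apparent failure.

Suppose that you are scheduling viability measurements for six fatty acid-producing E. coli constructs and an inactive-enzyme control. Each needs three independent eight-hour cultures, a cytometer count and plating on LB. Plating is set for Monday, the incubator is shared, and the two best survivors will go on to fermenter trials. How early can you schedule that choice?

The decision date sets a cutoff, and anything slower than the cutoff will be written off. Tuesday's plates resemble the young neurons or the two-week tissue, and equal incubation protects no better than age matching does. Slowly recovering constructs will be undercounted and could lose a place they deserve.

Product-stressed cells may take about five days to produce all their colonies, probably because injury delays regrowth. Closely related constructs differ, and a late one can be much more viable. Unlike fixed tissue, plates can be followed over time, so let the counts set the date.

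1. Pencil in the decision for the following Tuesday, and arrange weekend counting.
2. Plate several dilutions and mark colonies after one night at 37°C.
3. Transfer to room temperature, prevent drying, and recount daily.
4. Finish when every construct has had two consecutive days without new colonies, postponing the decision if necessary.
5. Choose on final CFU per total cell, and record time to plateau separately.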